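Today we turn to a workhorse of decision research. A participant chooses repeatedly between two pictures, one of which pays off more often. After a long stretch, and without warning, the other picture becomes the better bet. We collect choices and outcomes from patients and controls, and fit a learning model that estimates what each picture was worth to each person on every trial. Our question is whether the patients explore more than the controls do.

You might count how often they pick the picture with the lower value. But ask yourself which picture that is after the reversal. Usually it is the one they have been picking all along. Values adjust quickly and habits fade slowly, so someone with a stronger habit earns a higher score without exploring any more. Can we wait until the values catch up? No, because that is precisely when habitual choices start being counted, and they may continue for dozens of trials.

So we do five things. First, we find each person's early favourite, call it old, and take the values, Q, from just before each choice.

Second, we divide the post-reversal count by direction. When old is worth less, what proportion of choices go to old? When new is worth less, what proportion go to new? Show both denominators. Habit inflates the first proportion. The second goes against habit, although it has few trials behind it and may just reflect rapid relearning.

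Third, we score the stable stretch before reversal, when habit and value pull together. Patients who are generally more random should stand out in both phases. If they stand out only by returning to old afterwards, loss after loss, think of habit or slow relearning.

Fourth, we model habit across the whole session. Give each picture a trace starting at zero, updated as H ← H + η(c − H), with c equal to one if chosen and zero otherwise. Then P(old) = logistic(βΔQ + κΔH), each difference being old minus new. Randomness lowers β, and habit raises κ. Estimate η, because remembering only the last choice misses slow habits. Use cross-validation to compare hierarchical models with group differences in β, κ or learning rates.

Fifth, since this procedure has not been validated as a correction, we test it. Simulate groups differing in habit alone, then in randomness alone, on the actual schedule, and run the full analysis. If you cannot tell which is which, say "lower-value choice rate" and state both interpretations.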